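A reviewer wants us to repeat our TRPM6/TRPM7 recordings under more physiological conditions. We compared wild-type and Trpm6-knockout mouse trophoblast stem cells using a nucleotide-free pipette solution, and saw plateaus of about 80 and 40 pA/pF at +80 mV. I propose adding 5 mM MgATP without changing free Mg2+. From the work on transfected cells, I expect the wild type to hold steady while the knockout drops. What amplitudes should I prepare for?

A whole-cell plateau forms as the pipette solution washes into the cell, so its size reflects both the channels present and the inhibitors you supply. MgATP is one of those inhibitors, even at fixed free Mg2+. Native TRPM6 weakens its effect only about twofold, unlike the insensitivity reported after overexpression. The reason for that difference is unresolved.

Calculate the remaining fraction as 1 / (1 + ([MgATP]/IC50)^1.8). Use an IC50 of 3.2 mM for wild type and 1.5 mM for the knockout, taking the same slope as an approximation. At 5 mM, the wild type keeps about 30%, or 25 pA/pF, and the knockout about 10%, or 4 pA/pF. Both will drop, and the wild-type fall will not mean that TRPM6 has been lost.

The knockout current may be hard to separate from leak. Consider 2 mM, the low end of the cytosolic range, which should leave about 56 and 15 pA/pF. Pilot your choice alongside nucleotide-free recordings, measuring at around 400 seconds, and confirm outward rectification and suppression by high internal Mg2+. Set cell numbers from the amplitudes and variances in that final solution.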